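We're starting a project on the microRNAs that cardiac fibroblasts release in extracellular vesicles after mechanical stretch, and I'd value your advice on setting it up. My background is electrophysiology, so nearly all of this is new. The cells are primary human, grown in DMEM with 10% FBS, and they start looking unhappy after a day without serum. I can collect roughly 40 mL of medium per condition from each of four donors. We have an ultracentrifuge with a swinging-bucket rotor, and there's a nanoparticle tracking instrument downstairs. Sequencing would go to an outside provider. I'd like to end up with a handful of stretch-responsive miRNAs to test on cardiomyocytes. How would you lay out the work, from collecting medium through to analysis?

Pilot the medium first, because FBS carries miRNAs. Try 2% EV-depleted FBS, comparing static cells with 10% stretch at 1 Hz for 24 hours. Check viability and process cell-free medium too, since depletion is incomplete.

Spin at 300 g for 10 minutes, 2,000 g for 20, 10,000 g for 30 and 100,000 g for 90, then wash in PBS and repellet. Count particles and blot for CD63, TSG101 and calnexin (a contamination marker).

Extract with miRNeasy Micro and request low-input small RNA libraries, testing one before committing all four donor pairs. Analyse in DESeq2 with donor and stretch as factors.

Choose about five miRNAs that change consistently and exceed the medium blank. Confirm by qPCR, using protease and RNase with and without detergent to establish enclosure, then test mimics on cardiomyocytes.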